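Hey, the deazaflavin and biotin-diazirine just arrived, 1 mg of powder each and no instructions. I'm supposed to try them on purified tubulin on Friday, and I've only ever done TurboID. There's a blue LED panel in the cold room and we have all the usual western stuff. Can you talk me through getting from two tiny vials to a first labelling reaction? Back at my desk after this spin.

Spin both vials down and, in dim light, dissolve each in DMSO to 10 mM (microlitres needed = 100,000 divided by molecular weight). Freeze foil-wrapped aliquots at −20 °C.

I'd start with 50 µL of 2 µM tubulin, 10 µM catalyst and 100 µM diazirine in cold PBS. Predilute the catalyst in buffer and keep DMSO to about 2% or less, since high levels affect tubulin and make illuminated deazaflavin decompose faster. Avoid DTT and mercaptoethanol. Use BRB80 if the tubulin must stay functional.

Check the panel is around 450 nm, then illuminate open tubes on ice, about 5 cm away, for 2, 5 and 15 minutes. Include no-light, no-catalyst and no-probe controls.

Blot 0.5 µg per lane, block with BSA and probe with streptavidin, using TurboID lysate as a positive control. Expect a band around 50 to 55 kDa. If it's faint, try 50 µM catalyst.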